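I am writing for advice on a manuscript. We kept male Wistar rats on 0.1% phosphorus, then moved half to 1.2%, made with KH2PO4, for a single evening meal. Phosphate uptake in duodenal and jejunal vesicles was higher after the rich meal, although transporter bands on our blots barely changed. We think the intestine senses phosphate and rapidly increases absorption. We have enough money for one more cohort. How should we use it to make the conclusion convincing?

Most people would first add a chloride control, using KCl for your salt or NaCl for the sodium version. That covers the cation but misses the acidity. Your supplement lowers food pH and contributes around 280 mmol of acid per kilogram once it reaches blood pH. Rapid increases like yours are known from acidic diets and have not been reproduced with pH-matched ones, so I would spend the cohort on that distinction.

1. Run three arms concurrently: low phosphate, your present high-phosphate food, and high phosphate at the same pH as the low diet.

2. Make the last from two salts. The dibasic molar proportion is approximately 1/(1 + 10^(7 − pH)). For pH 7.2, begin with 41.3 g K2HPO4 and 17.7 g NaH2PO4 in each kilogram.

3. Suspend each finished food in water by one fixed procedure and read its pH. Adjust the low and blended diets until they match, leaving your original acidic. This is the essential step.

4. Total the sodium and potassium and even them out, remembering that the blend is almost 2% potassium. Collect urine for pH and blood for bicarbonate, because equal food pH cannot guarantee equal acid load in the body.

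5. Give every arm the same mealtime and sampling delay. A long fast can erase plasma phosphate differences while transport differences remain.

6. Weigh what is eaten and calculate the phosphorus dose. Rats offered low phosphate may eat substantially more.

7. Look for reduced renal uptake and increased urinary phosphate as confirmation of loading. Keep measuring uptake directly, as blots need not follow it.

Higher intestinal uptake in both rich arms would support your interpretation, whereas an increase restricted to the acidic arm would point to formulation. You need this check because the existing evidence is modest, varies between laboratories and establishes no mechanism. For now, write that a KH2PO4-supplemented meal increased vesicle uptake. Avoid claiming greater total absorption, since vesicles omit the paracellular route.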